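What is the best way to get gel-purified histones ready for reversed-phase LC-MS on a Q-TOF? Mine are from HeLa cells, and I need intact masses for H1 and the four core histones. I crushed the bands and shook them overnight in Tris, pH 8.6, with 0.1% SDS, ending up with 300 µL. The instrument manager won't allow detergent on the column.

The standard advice is acetone precipitation, but from your alkaline buffer it can make H1 disappear and give other histones +98 Da satellites. Those probably come from base-driven acetone chemistry in the tube, so using LC won't spare you. Nor can you trust a short, ice-cold incubation.

Use roughly 25% trichloroacetic acid (TCA), which keeps H1 recoverable. Drip 100 µL of 100% (w/v) TCA into your sample, invert, and ice for 30 minutes. Centrifuge at 4 °C (10,000 × g, 10 minutes) and discard the liquid. Acetone should be safer once the pellet is acidic, so wash twice with 500 µL, ice-cold, respinning at 4 °C (16,000 × g, 5 minutes). Allow 20 minutes of air-drying, dissolve in 100 µL of LC-MS water, vacuum-dry, and take up in your loading solvent.

This hasn't been widely validated, so try a five-histone standard first and compare it with untreated material for H1 retention and new satellites. Measure recoveries before quoting family ratios, as TCA favors H1 over H4.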